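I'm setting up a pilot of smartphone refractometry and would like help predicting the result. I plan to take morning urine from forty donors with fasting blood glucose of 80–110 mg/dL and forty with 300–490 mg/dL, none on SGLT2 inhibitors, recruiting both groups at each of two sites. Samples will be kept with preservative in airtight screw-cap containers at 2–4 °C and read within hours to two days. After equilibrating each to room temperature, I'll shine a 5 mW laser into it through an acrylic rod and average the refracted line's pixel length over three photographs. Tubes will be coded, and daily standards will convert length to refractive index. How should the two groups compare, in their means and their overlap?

The obvious expectation is a higher refractive index in the hyperglycaemic group. At 300–490 mg/dL, blood glucose is well above the renal threshold of about 180 mg/dL, so their urine should carry roughly 2–6 g/dL of glucose, against almost none in the controls. Each g/dL adds about 0.0014, giving a glucose contribution of roughly 0.003–0.008.

What could undo that is urine concentration, because refractometry also responds to urea and salts. Healthy morning urine spans roughly 1.337–1.343 depending on hydration, and glucose causes an osmotic diuresis that dilutes those other solutes. To erase the difference in means, that dilution would have to cancel the whole glucose contribution. It usually cancels only part, which is why heavily glycosuric urine tends to be dense despite its volume.

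The expected direction therefore holds. As rough estimates, I'd predict means near 1.340 for controls and 1.343 for hyperglycaemic donors. Forty per group should reveal that shift if your standards show repeatability of about 0.001 or better. The distributions will still overlap appreciably, with concentrated control samples reading as high as many glycosuric ones.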